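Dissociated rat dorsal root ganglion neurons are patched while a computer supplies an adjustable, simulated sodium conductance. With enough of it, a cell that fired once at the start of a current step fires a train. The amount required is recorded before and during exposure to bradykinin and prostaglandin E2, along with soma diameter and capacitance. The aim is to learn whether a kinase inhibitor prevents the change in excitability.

Select transiently spiking neurons above 30 µm that added conductance can make repetitive. The reason follows from how the signal arises.

Let g* be the minimum conductance permitting repetitive spiking, divided by capacitance. It measures distance from a tipping point. Mediators bring small and larger neurons to a similar endpoint, E, so the shift is Δ = g*(before) − E. The starting value therefore sets the signal. Small neurons, although often nociceptors, start near E and give roughly a quarter of the absolute shift.

A drug blocking a fraction f changes that shift by fΔ. For 80% power at the 5% level, each group needs about 16 × (SD/(fΔ))² cells, where SD is the standard deviation of Δ. At equal scatter, quartering Δ demands sixteen times as many cells.

Measure g* from −65 mV at each condition's own rheobase, requiring more than three spikes. Mediators alone may achieve that, giving zero, so keep those cells and compare differences, accounting for baseline, instead of log ratios. The size effect rests on limited data, so confirm it in a vehicle pilot.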